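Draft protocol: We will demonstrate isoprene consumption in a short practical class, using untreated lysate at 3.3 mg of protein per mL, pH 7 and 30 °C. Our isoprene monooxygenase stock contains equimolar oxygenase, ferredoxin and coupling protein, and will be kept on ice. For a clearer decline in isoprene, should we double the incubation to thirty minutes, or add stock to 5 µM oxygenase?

Comments: Adding a protein can disappoint when it must share a fixed set of helpers. Extra cystine transporter underperforms in cells, probably for want of a partner that brings it to the surface. Oxygenase added alone can even slow a lysate, probably by monopolizing coupling protein.

That requires oxygenase to outgrow its partners, whereas your stock brings ferredoxin and coupling protein with it. This mixture at 5 µM should roughly double the rate, so take the second option and save class time.

1. Add stock to 5 µM oxygenase.
2. Add 200 ppmv isoprene, equilibrate, and start with NADH.
3. Sample every three minutes for fifteen minutes.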